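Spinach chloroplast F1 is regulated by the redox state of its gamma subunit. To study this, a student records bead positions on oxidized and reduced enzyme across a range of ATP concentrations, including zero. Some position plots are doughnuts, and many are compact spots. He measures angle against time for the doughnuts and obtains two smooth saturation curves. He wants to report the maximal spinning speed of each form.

Question 1. Do smooth curves show that his speeds represent each population?

They do not. The spots may contain most of the rotors, and doughnuts can be disproportionately slow. Scaling all speeds down lowers Vmax while preserving Km and the curve's shape.

Question 2. How should he bring in the spots?

He should identify and time rotors spectrally, because spurious passages through the center erase turns from angle traces. For each single bead, he splits the power spectrum of x + iy into forward F and backward R. Between the drift cutoff and half the frame rate, sum(F − R)/sum(F + R) should reach 0.15 overall and 0.2 during sustained spinning. A Gaussian fitted to F − R during spinning should explain at least 80% of its area, and its center gives the speed. He tightens these limits until zero-ATP beads almost all fail, then averages and refits.

Question 3. Could he just apply a correction factor?

No reliable general factor is known. He can measure his own bias by comparing the spectral speeds of doughnuts and other rotors in each redox state.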